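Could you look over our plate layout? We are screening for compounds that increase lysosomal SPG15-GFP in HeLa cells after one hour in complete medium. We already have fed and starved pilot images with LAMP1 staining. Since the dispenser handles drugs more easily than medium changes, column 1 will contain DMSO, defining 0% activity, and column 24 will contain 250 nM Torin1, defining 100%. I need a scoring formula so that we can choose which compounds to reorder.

Change column 24 to starvation first. An hour of Torin1 drives SPG15 off lysosomes to below the DMSO level, so your scale would run backward and reward compounds that remove it. Starvation frees lysosomes of mTORC1, whereas Torin1 and rapamycin trap it there, possibly shutting out AP-5/SPG11/SPG15.

1. Run a control plate with DMSO, starvation, Torin1 and 200 ng/ml rapamycin. Confirm that mTOR staining disperses with starvation and remains punctate with the drugs. The size of the SPG15 drop is not well quantified, so measure it here.
2. Add wells given 100 nM wortmannin for an hour to mark the floor. Use anti-GFP amplification if DMSO is barely distinguishable from them.
3. Calculate mean puncta per cell with a common threshold, retaining cells with none.
4. Within each plate, calculate R = well mean / DMSO mean. Then score activity as 100 × (R − 1) / (starved R − 1).
5. Reorder reproducible positives.

Expect mTOR inhibitors in your library to score negative. Such scores alone do not prove that mTORC1 competes with SPG15.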